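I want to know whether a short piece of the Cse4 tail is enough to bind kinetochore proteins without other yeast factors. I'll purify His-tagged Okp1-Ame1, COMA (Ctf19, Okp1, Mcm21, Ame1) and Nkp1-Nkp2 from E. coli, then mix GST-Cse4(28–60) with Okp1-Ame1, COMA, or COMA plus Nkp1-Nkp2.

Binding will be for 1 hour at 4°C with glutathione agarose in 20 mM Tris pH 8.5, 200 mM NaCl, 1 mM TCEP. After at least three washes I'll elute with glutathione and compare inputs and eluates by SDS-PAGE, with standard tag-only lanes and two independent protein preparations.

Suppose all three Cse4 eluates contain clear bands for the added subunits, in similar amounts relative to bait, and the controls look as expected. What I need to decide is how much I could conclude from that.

A GST pull-down holds the bait on glutathione agarose, and whatever stays attached through the washes comes off with it when free glutathione is added. In principle, a partner could be attached to the peptide, to GST or to the resin. The tag-only lanes separate these possibilities, because they contain the same tag, beads, partners and buffer and lack only the Cse4 sequence. Sticking strong enough to explain clear bands would show up there too. With those lanes clean, and the result repeated with two preparations, I can attribute the binding to the peptide.

I could therefore conclude that Cse4 residues 28–60 are sufficient to bind Okp1-Ame1 directly in vitro. Everything is made in E. coli, so the interaction needs no other yeast protein, no yeast-specific modification, and neither the rest of Cse4 nor a nucleosome.

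The other two mixtures show that the peptide also binds when Okp1-Ame1 is part of COMA, with or without Nkp1-Nkp2. Since Okp1-Ame1 binds alone, the simplest interpretation is that it supplies the binding site and brings the other subunits along. Similar recovery relative to bait means that Ctf19-Mcm21 and Nkp1-Nkp2 neither block binding nor obviously increase it under these conditions, although band intensities in a pull-down are not measurements of affinity.

So the answer would be yes: this 33-residue piece of the tail is enough to bind all three assemblies without other yeast factors.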